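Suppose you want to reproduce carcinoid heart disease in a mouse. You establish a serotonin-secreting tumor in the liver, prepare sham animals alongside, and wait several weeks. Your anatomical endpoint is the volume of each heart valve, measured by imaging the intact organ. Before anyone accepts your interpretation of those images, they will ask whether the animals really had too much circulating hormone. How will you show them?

Measure serotonin itself in a full day's urine. Those of you with clinical training will want its metabolite, 5-HIAA, and for patients that remains correct. But a mouse can have substantially enlarged right heart valves with nearly normal 5-HIAA, while its urinary serotonin is up severalfold. Mice can dispose of serotonin by glucuronidation as well as by oxidation, which might explain the gap, although that has not been tested in this setting.

Blood is an awkward alternative. The excess may be invisible peripherally, probably owing to clearance in the lungs, and puncturing the right ventricle threatens what you came to image.

Here is the procedure. First, start with about ten mice per group, because deaths, failed collections and imaging artifacts may leave you seven. Second, house each mouse alone in a metabolic cage for the 24 hours before termination, and freeze its urine promptly. Third, thaw it, spin it at 2,000 × g for ten minutes at 4°C, and acidify to pH 2–3.

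Fourth, quantify unconjugated serotonin by C18 HPLC with electrochemical detection, using standards from 50 to 5,000 nM. LC-MS/MS with deuterated serotonin is a reasonable alternative. Expect only traces, so settle your dilution and quantification limit beforehand with sham urine. Fifth, measure creatinine in that same sample. Divide serotonin in nmol/L by creatinine in mmol/L, take the natural logarithm, and compare with shams run at the same time.

Finally, plot those values against tricuspid and pulmonary volumes, and verify that the left valves are spared. A correlation across pooled groups does not prove a dose response. Any cutoff must come from your controls and hold in another cohort. To show selective right heart exposure, compare right ventricular and peripheral blood in separate mice.

This advice rests on limited evidence, nonspecific tumor effects remain possible, and laboratories do not all agree. Test both analytes in your own model before committing.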